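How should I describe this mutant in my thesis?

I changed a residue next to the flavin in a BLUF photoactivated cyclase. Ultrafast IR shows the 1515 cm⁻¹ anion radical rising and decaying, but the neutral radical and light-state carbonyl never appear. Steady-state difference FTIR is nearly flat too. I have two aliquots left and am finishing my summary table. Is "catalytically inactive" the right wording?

The natural first move is to write "inactive" because two techniques agree. However, both can overlook a working enzyme, even one with roughly normal kcat/KM.

Ultrafast IR can miss a small yield per flash, which steady light builds into a sizable population if the lit state survives for seconds. Difference FTIR subtracts away any molecules that were already in the active conformation before you switched the light on.

Use one aliquot for visible spectra in darkness and under a sustained blue LED. Even a slight flavin red shift is encouraging.

Whatever you see, spend the other on kinetics under that LED, following pyrophosphate through an NADH-coupled assay at 340 nm. Titrate ATP, fit v = kcat[E][S]/(KM + [S]), and tabulate both constants and their ratio against wild type. Include absolute dark rates, since an increase suggests pre-activation. Cross-check by quenching some reactions and adding the coupling reagents afterward.

How often these spectra mislead is unknown, so yours may yet be dead. Meanwhile, write: "No light state detected by ultrafast IR; activity under continuous illumination untested."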